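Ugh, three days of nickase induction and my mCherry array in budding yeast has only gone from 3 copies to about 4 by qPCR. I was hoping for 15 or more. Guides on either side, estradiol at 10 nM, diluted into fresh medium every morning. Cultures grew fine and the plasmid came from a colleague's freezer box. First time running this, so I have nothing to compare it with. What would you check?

My best bet is that three days is too short for such a small array. Expansion starts slowly because a broken fork has few repeats to invade, so 15 copies may take weeks. qPCR also barely separates 3 from 4, so you may have no gain yet.

I'd check these next, in order:

- The guides may interfere, or one may be inactive. Try each alone. The best candidate nicks just outside the array, on the side away from the nearest active origin. Two strong nicks can stall expansion, so if both work alone or both flanks carry the same target, try a weaker guide on one side. A guide that does little alone can still boost a strong partner, so judge it in the pair too.
- The plasmid may be mislabeled. Sequence it to confirm D10A with H840 intact, since dead Cas9 would also give healthy cultures and no gain.
- Induction may be weak. Confirm that your strain has the estradiol-responsive activator, then compare 0, 10 and 100 nM from fresh stock, ideally with a Cas9 western.

For the next run, compare no guide, each guide and both in triplicate, keeping plasmid selection and diluting about 1:500 daily, because expansion needs replication. Sample on days 0, 3, 7 and 14. A proven CUP1 guide in a strain with a multicopy CUP1 array makes a good positive control. If only that expands, redesign your guides on both strands.

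Meanwhile, plate your current culture and qPCR the brightest dozen colonies. An average of four can hide much longer arrays, and restarting from one saves time.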